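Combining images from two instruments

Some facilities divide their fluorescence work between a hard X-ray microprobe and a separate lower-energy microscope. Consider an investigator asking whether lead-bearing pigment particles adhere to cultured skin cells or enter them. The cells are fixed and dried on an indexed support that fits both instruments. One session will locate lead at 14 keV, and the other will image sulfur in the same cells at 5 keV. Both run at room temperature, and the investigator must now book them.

Each image arises from photons absorbed in the cell, which also deposit energy there. For a thin specimen,

dose ∝ photon fluence × photon energy × mass energy-absorption coefficient.

At matched fluence, the low-energy session delivers around tenfold more dose. This may explain why fixed, dried cells can shrink at 5 keV.

Surveying cell shapes first is therefore risky. Adhering particles would follow the retreating surface and later appear within the surveyed boundary. Index marks correct for the transfer between instruments, but not for deformation of the cell. **Book the high-energy session first and the low-energy session last**, and proceed as follows.

1. Photograph every chosen cell before irradiation. Reserve other cells for focusing and dwell tests.
2. Use the lowest energy that excites the label well. For lead, 14 keV is suitable.
3. Map the label in every cell before transferring the support, and store full spectra. If native elements already give an outline, omit the second session.
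4. Acquire the 5 keV maps at the minimum dwell that defines the boundary, since shrinkage can occur within this scan too.
5. Rephotograph the cells, compare their dimensions, and inspect the maps for distortion along the slow axis.
6. Fit the spectra, register on an index mark, and compare the boundary with a native signal, such as zinc, from the first session. If they disagree by more than about one beam width, reduce the dose or draw the boundary from the first scan or initial photograph.
7. Correct for the overlap of Pb Mα (2.35 keV) with S Kα (2.31 keV) by subtracting a scaled Pb Lα map, calibrated on a sulfur-free standard. Do this only where the maps align, and otherwise use phosphorus.

Neither the size nor the cause of the shrinkage is established, and findings differ among laboratories. Order may matter less under cryogenic conditions or at much lower dose. Map a spare cell twice to test your own conditions.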